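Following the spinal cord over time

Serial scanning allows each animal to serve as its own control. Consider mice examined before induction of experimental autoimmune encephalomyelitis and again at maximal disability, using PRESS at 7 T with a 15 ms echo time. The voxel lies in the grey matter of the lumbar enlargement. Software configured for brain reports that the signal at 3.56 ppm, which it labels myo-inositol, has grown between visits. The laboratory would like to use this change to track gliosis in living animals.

The increase is more plausibly glycine. This neurotransmitter is abundant in lumbar grey matter and appears to dominate the peak. At 7 T it lies only about 11 Hz from the nearest myo-inositol multiplet, too close to resolve at typical cord linewidths. Software lacking glycine tends to credit its signal to myo-inositol, and subtracting a baseline scan cannot correct the label.

Analyse both visits with a basis simulated for this PRESS sequence that contains both compounds. Fit up to 4.2 ppm, since a true myo-inositol increase must also appear at 4.06 ppm. Retain estimates whose Cramér-Rao bounds are within about 15%, and state how many survive at each visit. If myo-inositol usually fails, its change is undetermined. Verify that creatine is constant against water before comparing ratios.

Support for the assignment is limited, especially outside peak disease. Test it by removing glycine from the basis and looking for worse residuals at 3.45–3.65 ppm.

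Raised glycine indicates altered amino acid metabolism accompanying inflammation. Establishing gliosis requires separate evidence, such as glial staining.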